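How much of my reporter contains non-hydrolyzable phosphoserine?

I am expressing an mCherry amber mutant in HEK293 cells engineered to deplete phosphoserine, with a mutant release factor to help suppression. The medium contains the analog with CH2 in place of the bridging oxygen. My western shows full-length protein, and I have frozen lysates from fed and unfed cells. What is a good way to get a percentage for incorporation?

Most people would try a Phos-tag gel run long enough to split phosphoserine from serine, then look between them, reasoning that the phosphonate's higher second pKa weakens binding. However, the analog can run far above both, and such a long run can spread its band until you underestimate or miss it. Your western cannot answer the question either, because full-length yields can be similar without analog.

1. Make serine, phosphoserine and analog standards of your reporter in E. coli. Load them beside the fed and unfed lysates.
2. Keep the run short, which matters most. Start with an 8% Phos-tag gel at 25 mA for about 100–120 minutes, and find the earliest stop that gives a tight, well-separated analog standard. If it smears, cut the time first.
3. Let serine and phosphoserine travel together. Use a second, longer gel if you need to tell them apart.
4. Transfer the whole resolving gel. Identify the high band that aligns with the analog standard and occurs only in fed cells.
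5. From the intensities, calculate percent incorporation as 100 × upper / (upper + lower).
6. Titrate the analog, expecting a lower band to persist. In mammalian cells, even generous feeding may leave about half the protein without it.
7. Run the same lysates on ordinary SDS-PAGE, where the bands should merge. If your construct has native phosphorylation sites, add wild-type protein from the same cells to the Phos-tag gel, as it may give several bands itself.
8. Confirm the residue by tandem mass spectrometry, searching for analog, phosphoserine, serine and glutamine. Dephosphorylation yields serine, while near-cognate amber readthrough yields glutamine, especially with your weakened termination.

The evidence for this migration order is thin, and neither a mechanism nor a general shift ratio is established. Expect the analog highest, but trust your standards for your protein and gel. Other phosphonates may behave differently.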